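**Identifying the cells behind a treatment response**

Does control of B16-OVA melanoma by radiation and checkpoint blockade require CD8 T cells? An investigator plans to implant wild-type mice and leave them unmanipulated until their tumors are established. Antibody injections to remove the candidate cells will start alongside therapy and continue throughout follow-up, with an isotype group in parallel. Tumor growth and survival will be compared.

The meaning of a depletion experiment depends on its timing. Given once at inoculation, anti-CD8 serves as an aid to engraftment, producing dependable take of at least one antigenic pancreatic line before the cells repopulate about three weeks later. Trouble comes from assuming that repopulated animals respond normally. Short-lived immune blockade during implantation prevents cures by radiation plus anti-CTLA4 in some systems. That has not been confirmed for a three-week gap after anti-CD8, but such designs warrant undepleted treated mice and assessment of CD103 on tumor-specific CD8 cells.

Here, the tumors establish before any antibody is given. The implantation response is intact in every group, and nothing relies on recovery, since the absence of CD8 cells during therapy is the intended variable.

The conventional design therefore applies. Randomize by tumor size to therapy or no therapy, each with anti-CD8 or isotype. Verify depletion using a staining antibody that the depleting clone does not mask. Compare the treatment benefit under the two antibodies, and if depletion reduces or abolishes it, conclude that the full response requires CD8 cells.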